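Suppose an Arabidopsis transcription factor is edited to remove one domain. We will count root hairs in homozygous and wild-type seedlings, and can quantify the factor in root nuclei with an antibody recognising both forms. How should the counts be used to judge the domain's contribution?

Both plants have two gene copies, but their protein levels may differ. Counts reflect protein quality and quantity, so isolating quality requires similar quantities.

In mouse pro-B cells, homozygous CRD1-removing deletions roughly double or triple Pax5. Over a null, protein approaches normal and defects deepen. Lost compensation is the likely reason, though having one copy may itself inflate the defect.

This is not established in plants, so measure protein in stage-matched nuclei first. If it is unchanged, use homozygotes. If it is roughly doubled or more, score Δ/−, Δ/Δ, +/− and +/+ together, reporting both doses with their protein levels.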